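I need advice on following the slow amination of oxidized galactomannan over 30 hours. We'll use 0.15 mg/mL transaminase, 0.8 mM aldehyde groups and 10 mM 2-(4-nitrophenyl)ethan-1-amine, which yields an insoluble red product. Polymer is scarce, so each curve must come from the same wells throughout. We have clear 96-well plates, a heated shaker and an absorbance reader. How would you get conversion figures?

Start from the fact that the thing you will measure doesn't dissolve. A photometer needs an even, transparent sample, whereas loose particles block and scatter the beam unpredictably. Repeated measurements also require that none of the accumulated material be removed between readings.

In an upright plate, your red product would make the wells opaque, giving a rough sense of progress but conversions that might be too high or too low. It has a useful property, though: on contact with adhesive film, it collects as a transparent layer.

Set up quadruplicate 200 µL reactions under optically clear adhesive PCR film and read a baseline. Incubate upside down at 37 °C and 600 rpm so that the liquid wets the adhesive. Treat 0.1–1.0 mM pyruvate standards identically, allowing about 24 hours for completion. Use their line to convert blank-corrected absorbance to product, then divide by your 0.8 mM aldehyde.

For every time point, bring the plate film side up, read nine positions per well at 440 nm, and turn it back over. Never change the film during the run, since it holds the signal accumulated so far and every later value would be too low.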